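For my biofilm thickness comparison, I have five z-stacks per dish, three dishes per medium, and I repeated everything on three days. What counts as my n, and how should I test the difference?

Your n is three per medium, assuming each day started from a fresh culture. Stacks are subsamples of a dish, and dishes sharing an inoculum are technical replicates.

Average the five stacks per dish, then the three dishes per medium on each day. For two media, run a paired t-test on those means, paired by day. For more, use ANOVA with medium as a factor and day as a block, followed by Tukey's test, or Dunnett's against one control. Log-transform first if differences look proportional. A mixed model with random effects for day, day by medium and dish is useful if data are missing, but otherwise gives essentially the same answer.

Plot the dish means coloured by day, join the paired daily means, and report the difference or ratio with its 95% confidence interval. The legend can read "n = 3 independent experiments, each with three dishes per medium and five stacks per dish."

Three pairs will only detect a large, consistent effect, and a two-sided Wilcoxon test cannot give p below 0.25. For more power, add days, fixing the number beforehand. Six days with two dishes each would be a good design.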